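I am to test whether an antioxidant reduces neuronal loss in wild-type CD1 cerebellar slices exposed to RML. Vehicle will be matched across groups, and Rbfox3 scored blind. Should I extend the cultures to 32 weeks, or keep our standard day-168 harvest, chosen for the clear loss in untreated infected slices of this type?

Solvent effects would be most people's worry, but matched vehicle covers them.

What catches my eye is a single inherited endpoint for a slow response. Weakened bacteria-bursting enzymes get labelled inactive that way, when the recording lasts only as long as the normal enzyme needs. But that error requires a deadline set by something faster than the test material. Here it would mean adapting the six weeks used for overexpressing slices and stopping before there was damage to prevent.

Our deadline was set on the slow tissue itself. Much as in live mice, its prion load plateaus around day 77 and neuronal loss emerges from day 140. Day 168 allows for that lag and is within the life of a good culture, so I will keep the standard harvest.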